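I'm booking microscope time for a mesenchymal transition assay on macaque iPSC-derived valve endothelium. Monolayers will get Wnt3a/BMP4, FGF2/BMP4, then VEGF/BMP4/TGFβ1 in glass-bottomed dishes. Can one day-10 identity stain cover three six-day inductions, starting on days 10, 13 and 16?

Your schedule asks a snapshot to certify sustained performance, but appearances can stay normal when that capacity is missing. Stored algae can give a healthy fluorescence reading in darkness yet sustain no measurable photosynthetic electron flow under light.

Your stain could flatter similarly, leaving later runs with partly mesenchymal controls and deceptively weak induction.

Human cells given that cocktail can pass on day 10 and drift by day 16, probably because of BMP4 and TGFβ1. Reports vary, and in macaque I can only suspect it. Pilot specification with 100 ng/mL VEGF alone in E6, continued in controls, and check PECAM1, NFATC1 and ACTA2 at the endpoint. Even the human evidence for this recipe stops at day 16, so book three staggered differentiations and induce each on its own day 10.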